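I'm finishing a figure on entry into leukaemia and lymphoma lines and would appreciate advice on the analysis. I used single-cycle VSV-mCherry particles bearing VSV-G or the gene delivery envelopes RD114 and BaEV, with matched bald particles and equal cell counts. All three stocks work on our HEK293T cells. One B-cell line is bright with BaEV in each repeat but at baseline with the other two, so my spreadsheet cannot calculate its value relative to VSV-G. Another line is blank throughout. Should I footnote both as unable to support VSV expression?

Neither line justifies that footnote. BaEV delivered the same core to your B cells and they expressed it, so their VSV-G and RD114 failures point to entry. A test envelope can validate a line just as a control can.

First, restore that line to the figure. Because only BaEV works there, check specificity by knocking down its receptors or using a blocking antibody.

Next, mark the blank line as unresolved. Look again at 72 hours and try an unrelated, broadly active envelope. Further failures would make a post-entry block more plausible, but only a separate entry assay could locate it.

Finally, replace the spreadsheet formula for all lines, since even partial resistance to VSV-G inflates your ratios. From unsaturated red fractions p, obtain m = −ln(1 − p). Subtract the bald-particle m and divide by stock volume to get T. Plot log10(T_line/T_HEK293T) for each stock, giving VSV-G its own column and showing undetected entry as upper bounds. This scale has not been validated, so see whether two dilutions agree.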